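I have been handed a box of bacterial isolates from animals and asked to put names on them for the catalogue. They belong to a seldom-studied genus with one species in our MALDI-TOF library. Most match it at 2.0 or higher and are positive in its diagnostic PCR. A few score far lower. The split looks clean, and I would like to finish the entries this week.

I should enter even the high scorers as "sp.", with the presumptive species in my notes. Distant relatives can fail while an unlisted sister species shares enough peaks and primer sites to pass both tests.

To name them, I need nearly complete 16S sequences and a *groEL*, *recA* and *gyrB* tree placing them within a type strain's cluster. I will settle doubts by average nucleotide identity, with 95–96% as the boundary. Findings elsewhere are mixed, so I will check whether sequencing actually overturns any of our calls.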